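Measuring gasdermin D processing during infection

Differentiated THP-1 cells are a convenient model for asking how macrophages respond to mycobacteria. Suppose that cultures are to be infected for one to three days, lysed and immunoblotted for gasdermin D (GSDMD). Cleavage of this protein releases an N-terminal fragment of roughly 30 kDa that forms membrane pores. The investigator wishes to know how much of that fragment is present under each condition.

The fragment must be identified by co-migration before it is measured. Mycobacterial infection of these cells produces two bands at 30–32 kDa, and only the upper has the mobility of the pore-forming fragment. Both derive from GSDMD and are detected by two different antibodies, so neither approximate mass nor a confirmatory antibody distinguishes them. The pair appears with M. tuberculosis, M. kansasii and nonpathogenic M. smegmatis, and is no indicator of virulence.

To prepare a standard, expose differentiated THP-1 cells to 100 ng/mL LPS for 4 hours and then to 20 µM nigericin for 30 minutes. Separate this lysate next to infected and matched uninfected lysates on a 12% Bis-Tris gel. Measure the band aligned with the standard, subtract background and normalize for loading. Only this value should be called the canonical N-terminal fragment.

The origin of the lower band and its ability to form pores are open questions. Including it may inflate the estimate of canonical cleavage, and excluding it may miss some. Report it separately as unassigned, and state whether the conclusion holds when it is included.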